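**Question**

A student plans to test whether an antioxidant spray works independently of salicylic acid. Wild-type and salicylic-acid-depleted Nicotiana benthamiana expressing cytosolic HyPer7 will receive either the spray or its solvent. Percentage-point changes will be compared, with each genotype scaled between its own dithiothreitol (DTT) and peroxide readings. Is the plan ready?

**Model answer**

Solvent effects might be feared, but both genotypes have a solvent control.

The weakness is that each group supplies its own standard. If the groups' biology alters that standard, equal responses look unequal. Likewise, a yeast mutant can seem better at DNA repair than it is simply because the control plasmid used as the denominator yields too few colonies.

Here a raised minimum would narrow the depleted line's span and magnify its percentage-point change, falsely suggesting that the hormone restrains the spray's action.

The plan is not ready, since DTT can oxidise HyPer7 in salicylic-acid-depleted leaves, probably via induced peroxide. The student should compare 10 mM DTT with mock at three minutes in every group. Wherever the ratio does not fall, the floor should come from cytosolic ascorbate peroxidase alone, verified against an enzyme-free control. Otherwise, given similar maxima, all groups should share one explicitly wild-type-referenced scale.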